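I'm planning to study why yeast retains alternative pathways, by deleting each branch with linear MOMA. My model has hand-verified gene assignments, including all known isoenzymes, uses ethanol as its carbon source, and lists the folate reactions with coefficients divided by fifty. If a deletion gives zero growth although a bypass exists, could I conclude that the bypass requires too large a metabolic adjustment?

Best answer: Most people would first suspect an overlooked isoenzyme, but your curation deals with the known ones.

Think instead about what "too large" is measured in. A total of separately scaled quantities has no natural size, and re-expressing one of them can reverse which of two alternatives looks smaller.

Your folate fluxes are numerically inflated fiftyfold. A bypass using them looks so costly that the solver may prefer to stop growth, while other deletions could look healthier than they otherwise would. You would risk giving an evolutionary explanation for a formatting choice.

So you couldn't conclude that yet. MOMA's summed flux distance can make chemically equivalent models disagree about lethality. Minimize changes in metabolite turnover, which is the same however a reaction is scaled. After splitting reversible reactions, add up the production of every intracellular metabolite and find the mutant steady state with the least total absolute change. Then maximize growth at that distance. Call the bypass inadequate in the model only if growth is still zero.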